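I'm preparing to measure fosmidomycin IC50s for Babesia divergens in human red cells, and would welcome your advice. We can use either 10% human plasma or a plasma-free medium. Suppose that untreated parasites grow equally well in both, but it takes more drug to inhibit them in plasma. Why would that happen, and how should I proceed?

In Plasmodium falciparum NF54 cultures, lipid salvaged from 10% plasma partly offsets fosmidomycin, and delipidation reduces the IC50 about threefold. Untreated growth doesn't require salvage. The lipid is thought to be geranylgeraniol, and whether Babesia does the same needs testing.

Titrate the drug in one donor's whole and delipidated plasma, in parallel, three times. A consistent drop with similar untreated growth implicates the medium without proving salvage. Don't assume that delipidated plasma or lipid-rich albumin eliminates salvage. Report each IC50 separately, and use one lipid source, lot and concentration for subsequent comparisons.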